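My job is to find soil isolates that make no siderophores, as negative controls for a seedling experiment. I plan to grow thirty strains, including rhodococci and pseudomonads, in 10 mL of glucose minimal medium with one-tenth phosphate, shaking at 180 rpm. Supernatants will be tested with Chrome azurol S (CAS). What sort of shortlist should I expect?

I would be judging the abilities of quite different organisms from a single environment. Those far from their preferred conditions tend to underperform, and that can pass for inability. I remember that some eggplant lines form only shapeless tissue when their anthers are cultured on the standard medium, yet make embryos on another. Nobody knows which ingredient matters, but the pattern is a useful warning.

Glucose is my standard medium, and a blank assay is my missing embryo. I should expect a list that may be too long, with capable producers mixed in. I can't predict which, and such a control might start producing beside a root.

It is known that a single carbon source can give false negatives. *Pseudomonas resinovorans* can read negative on glucose and strongly positive on succinate, whereas one *Rhodococcus* nearly stops producing on succinate. So I'll grow everything separately on 20 mM glucose, succinate and 5 mM benzoate, sampling on days 3, 5 and 9. Since scarce phosphate can lower titers almost threefold, I'll also try about 70 mM, diluting those supernatants and their blank fivefold in water. I'll shortlist only strains that grow well and stay negative throughout, including on CAS agar.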